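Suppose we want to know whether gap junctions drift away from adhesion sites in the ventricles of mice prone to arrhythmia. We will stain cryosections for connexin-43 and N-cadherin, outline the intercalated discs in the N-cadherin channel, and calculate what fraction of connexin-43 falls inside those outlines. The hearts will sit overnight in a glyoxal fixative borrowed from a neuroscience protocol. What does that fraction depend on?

Notice the borrowed fixative, because brain recipes often carry acetic acid. Leave mouse heart overnight in 3% glyoxal with 0.8% acid, and N-cadherin signal-to-noise drops severalfold, for one antibody at least. Connexin-43 suffers too, by a less certain amount. If your outlines miss dim discs, correctly placed connexin gets counted as displaced. You prevent that loss at the bench, by diluting 7.5 mL of 40% glyoxal in 92.5 mL of PBS, with neither acid nor ethanol. For our mice, then, we perfuse with that and fix overnight at 4 °C.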